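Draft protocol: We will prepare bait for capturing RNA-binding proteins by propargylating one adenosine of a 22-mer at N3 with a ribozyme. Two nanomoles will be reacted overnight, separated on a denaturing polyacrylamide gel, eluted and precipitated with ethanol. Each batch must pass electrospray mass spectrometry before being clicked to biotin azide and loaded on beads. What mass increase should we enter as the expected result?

Comments: The product is identified several operations after it is made. Whenever a procedure gives susceptible molecules further chances to react or combine, the final sample can contain forms that the procedure itself created. In PCR, for instance, strands from long and short splice variants pair into looped hybrids, whose extra gel bands pass for new variants.

The change here is chemical, but it is equally misleading. The alkylated base is susceptible, and gel purification gives it the opportunity. A specification based on simple propargyl addition would be 10 Da too high, and you would discard usable bait.

Expect +28.03 Da. Water probably opens the adenine ring to a formamide at +56.03 Da, which then sheds its formyl group to leave an aminoimidazole. Methyl and allyl adducts convert only partly, but propargyl appears to go essentially to completion, with its alkyne intact. Please add these steps.

1. Measure unmodified RNA and a fresh crude aliquot, expecting a difference of 38.02 Da.
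2. Measure the purified batch, expecting +28.03 Da.
3. Click a small portion with biotin azide and confirm a gel shift before committing the rest.
4. If doubt remains, digest to nucleosides and extract m/z 296.13 in positive-mode LC-MS, since the product is easily missed at 260 nm.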